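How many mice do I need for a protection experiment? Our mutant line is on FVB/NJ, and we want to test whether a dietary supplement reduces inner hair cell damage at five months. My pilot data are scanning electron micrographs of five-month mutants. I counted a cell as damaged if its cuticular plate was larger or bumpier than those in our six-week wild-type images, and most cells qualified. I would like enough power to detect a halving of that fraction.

Recheck that fraction before calculating power. Healthy FVB/NJ plates can enlarge and develop a knob by about four months, so you may be trying to halve normal aging. This observation comes from one colony, so image your own five-month wild types at the same cochlear position and rescore against them. Settle doubtful bulges by transmission electron microscopy of radial sections: normal plates remain uniformly dense, whereas diseased ones may be broken or pushed aside. Base your sample size on halving the mutants' excess over those controls, using the variation between mice.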